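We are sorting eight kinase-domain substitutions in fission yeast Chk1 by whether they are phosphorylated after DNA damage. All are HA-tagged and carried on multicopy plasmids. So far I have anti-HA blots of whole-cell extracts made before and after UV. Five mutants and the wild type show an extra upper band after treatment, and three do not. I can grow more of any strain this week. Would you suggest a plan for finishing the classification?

The natural move is to rerun the extracts and call those three negative if wild type shifts again. However, little Chk1 shifts under multicopy expression, and a mutant with reduced phosphorylation could be missed every time. Keep your five positives and test the rest as follows.

1. Grow the three alongside wild type, S345A and empty vector. Give half of each culture 100 J/m² on filters, then allow recovery in medium until wild-type phosphorylation is strong.
2. Lyse cold with phosphatase and protease inhibitors. Rotate 10 mg of protein in 500 µL with mouse anti-HA for an hour at 4°C, then with 50 µL of protein A beads for another hour.
3. Wash three times and boil in 120 µL of 2× Laemmli buffer. Blot 55 µL for phospho-S345 and 55 µL with rabbit anti-HA.

Move a mutant to the positive group if an induced phospho-band recurs, even weakly. Classify it as having no detectable S345 phosphorylation only when the band is absent despite wild-type-like recovery, a responding wild type and clean negative controls. Repeat any poor pull-down.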